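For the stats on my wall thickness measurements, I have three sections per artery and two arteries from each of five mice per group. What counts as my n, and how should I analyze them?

Your n is five mice per group, assuming the treatment or genotype applies to the whole animal. Sections and arteries are subsamples, which improve each mouse's estimate but are not independent replicates.

Average the three sections for each artery, then the two arteries for each mouse. Compare two groups with Welch's t test, or more with Welch's ANOVA followed by Games-Howell comparisons. Plot one point per mouse and report the difference with its 95% confidence interval, since five animals can easily miss a modest effect.

A mixed model, with group as a fixed effect and artery nested within mouse as random effects, gives essentially the same answer for balanced data, but helps if sections are missing. If the two arteries are different types, such as carotid and femoral, or one was injured and the other a control, keep them separate and include artery as a within-mouse factor.

Before averaging, exclude oblique or folded sections while blinded to group, because angled cuts inflate thickness. Consider reporting medial cross-sectional area too, as it depends less on how constricted the vessel was at fixation. Your legend could read, "n = 5 mice per group; each point is the mean of two arteries, with three sections per artery."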